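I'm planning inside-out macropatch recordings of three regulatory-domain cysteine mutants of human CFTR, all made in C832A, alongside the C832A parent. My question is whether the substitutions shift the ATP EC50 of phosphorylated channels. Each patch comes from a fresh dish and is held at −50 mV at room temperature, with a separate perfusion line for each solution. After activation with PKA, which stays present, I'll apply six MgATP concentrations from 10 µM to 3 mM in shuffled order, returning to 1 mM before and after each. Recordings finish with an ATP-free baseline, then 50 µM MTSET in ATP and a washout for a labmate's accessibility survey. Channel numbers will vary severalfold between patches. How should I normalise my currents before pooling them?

The current in each patch is the product of channel number, open probability and unitary current, plus whatever flows through the seal and other channels. Only open probability carries the ATP dependence. At a fixed −50 mV, a ratio within each patch cancels channel number and unitary current, provided the background is subtracted first.

Rundown could masquerade as ATP dependence, since a lost or dephosphorylated channel looks just like one waiting for nucleotide. However, PKA stays present, the order is shuffled, and every test has a 1 mM reference on either side. PKA itself needs ATP, so phosphorylation might sag at 10 µM, but that should appear as slow recovery in the following bracket.

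Seal leak and ATP-independent conductances also contribute, and they matter most at low ATP. The ATP-free baseline measures them, so long as CFTR has finished closing and the seal has held.

MTSET could alter gating or conduction through the introduced cysteines, but it arrives after all the measurements needed here. Separate lines and a fresh dish for each patch leave little opportunity for carryover, so it gives me no reason to change the protocol. Nor does it matter that 1 mM may fall short of saturation by different amounts in different mutants. That rescales a curve without moving its midpoint, provided the fitted maximum is free.

I would therefore subtract each patch's ATP-free current from all its steady-state currents, then divide each test value by the mean of its two flanking 1 mM values, leaving out the MTSET and washout segments. Fit each patch with a Hill equation with a free maximum, and compare log EC50 values against C832A with patches as the replicates, pooling the normalised points for display. The one precaution is to exclude measurements whose brackets disagree by more than a preset limit, such as 20%, because their mean may then be a poor reference. I am confident that this standard normalisation suits the question.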